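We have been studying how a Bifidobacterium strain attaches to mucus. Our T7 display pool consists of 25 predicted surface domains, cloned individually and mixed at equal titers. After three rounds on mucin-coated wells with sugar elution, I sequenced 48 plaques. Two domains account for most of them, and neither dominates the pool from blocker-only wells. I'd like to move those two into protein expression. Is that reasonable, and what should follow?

A hasty report would call these two domains proven mucin binders, when panning has only nominated them. Your three rounds are sufficient, though, and expression is the right next step.

Short selections mislead when binders begin extremely rare. If a round gives only 10- to 15-fold net enrichment, a clone at one in a hundred million needs six or seven rounds to become easy to pick. Each of yours began at one in 25. Even tenfold enrichment over the rest of the pool would make such a clone the majority within two rounds. Extending the selection would mostly make your two candidates compete with each other.

Check that both inserts are intact and in frame, then express and purify the proteins. Test them against mucin, with blocker-only and tag-only controls. Use a multivalent format, since weak carbohydrate binding can be missed otherwise. A glycan array will help define their preferences, which you cannot safely infer from the eluting sugar. Report the other 23 as not favored under these conditions, since some may still bind.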